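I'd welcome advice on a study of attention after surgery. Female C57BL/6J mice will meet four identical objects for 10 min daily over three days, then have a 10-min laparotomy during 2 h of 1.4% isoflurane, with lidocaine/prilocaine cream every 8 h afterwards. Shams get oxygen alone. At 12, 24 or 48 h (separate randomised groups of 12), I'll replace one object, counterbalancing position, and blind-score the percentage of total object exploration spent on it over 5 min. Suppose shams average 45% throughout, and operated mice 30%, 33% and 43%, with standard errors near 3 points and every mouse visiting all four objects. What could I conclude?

If a claim of impaired attention proved wrong despite randomisation, counterbalancing and blind scoring, the fault would probably lie in why the mice explored as they did. One candidate is that sore or sluggish animals simply moved less. However, the score is a share of total exploration, so general slowing largely cancels. To pull it from 45% towards the chance level of 25%, immobility would have to prevent mice from sampling the objects or leave them with only fleeting contacts. Every mouse visited all four, position was counterbalanced, and isoflurane is largely cleared well before 12 hours. Reduced mobility is therefore an unlikely explanation, and total exploration times from the same sessions would expose any severe reduction.

A second candidate is that the mice forgot the familiar objects, making all four seem equally new. Yet familiarisation preceded surgery, and the 48-hour group, tested for the first time, performs almost like shams. The stored memory thus appears to survive. A temporary failure of retrieval or of interest in novelty remains possible, because this task cannot fully separate either from attention.

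A third error would be to blame the incision alone. Shams lack the anaesthetic, the wound and apparently the cream, so the comparison measures their combined effect. The cream is an unlikely main cause, since performance recovers while dosing continues, but anaesthesia, inflammation and residual pain could each contribute.

The deficits are 15 points at 12 hours and 12 points at 24 hours, against a standard error of about 4 points for each difference, whereas the 2-point gap at 48 hours is within noise. The supported conclusion is that laparotomy under isoflurane transiently reduces preferential exploration of a novel object, consistent with impaired attention, with apparent recovery by 48 hours. Separating surgery from anaesthesia would require an isoflurane-only group given the same cream.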